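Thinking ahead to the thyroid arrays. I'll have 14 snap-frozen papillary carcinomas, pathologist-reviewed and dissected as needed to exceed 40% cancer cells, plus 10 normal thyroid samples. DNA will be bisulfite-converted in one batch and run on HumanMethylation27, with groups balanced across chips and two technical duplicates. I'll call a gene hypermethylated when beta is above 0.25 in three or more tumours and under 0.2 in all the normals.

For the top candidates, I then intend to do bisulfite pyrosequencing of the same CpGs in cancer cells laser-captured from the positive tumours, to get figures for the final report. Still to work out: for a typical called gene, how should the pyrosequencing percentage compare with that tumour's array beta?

The pyrosequencing percentage should usually be higher than beta × 100, because laser capture removes the largely unmethylated stroma and normal thyroid that dilute the array signal. Roughly, cancer-cell methylation equals beta divided by the cancer-cell fraction. A beta of 0.30 would become about 60% in a half-pure sample, or 35–40% in one that is 80% pure. The gain should be largest in the least pure tumours, though background signal and differences between platforms will make the match approximate.

Could blood cells be supplying the methylation instead, so that it disappears on capture? They would have to be heavily methylated at that CpG and contribute roughly a quarter of the DNA in at least three tumours, while leaving every normal below 0.2. Most promoter CpG islands are unmethylated in leukocytes, and infiltration that heavy would be evident at pathology review. That is unlikely to explain a typical call, and the capture step would expose an exception. I'll report the captured-cell percentages alongside beta and estimated purity.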